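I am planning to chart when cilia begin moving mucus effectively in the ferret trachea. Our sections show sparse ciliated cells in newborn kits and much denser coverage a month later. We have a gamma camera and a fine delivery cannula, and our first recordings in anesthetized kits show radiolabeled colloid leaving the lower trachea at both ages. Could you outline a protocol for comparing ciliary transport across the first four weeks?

Make the age comparison immediately after euthanasia. Exhalation pushes mucus toward the mouth, so a poorly ciliated kit can look mature while it breathes. In mice, quiet breathing can support around 80% of normal clearance without any ciliary motion. Nor can newborn clearance serve as a background to subtract, since airflow dominates when cilia are ineffective and adds little once they work.

1. Give an approved anesthetic overdose, leaving the airway intact. Confirm death and start at once, with the same delay for every kit.
2. Keep the body horizontal and at 37°C throughout. Small kits cool quickly.
3. Place radioactive alignment markers under the skin, then slowly deposit technetium-99m sulfur colloid near the tracheal bifurcation. The mouse dose is about 150 nL containing 10 µCi, so confirm that it suits your kits.
4. Begin imaging within about 30 seconds and continue for 15 minutes, with the stomach outside the field.
5. Calculate percent cleared as 100 × (1 − remaining counts/initial counts). Fit the early, fast phase, usually five minutes, confirming the window in your oldest group.
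6. Express each age as 100 × its slope/the oldest group's slope, all measured after death. Use pilot variance to set group sizes.

The evidence is limited and laboratories do not all agree, so test the preparation first. Well-ciliated animals should keep most of their live rate, while animals without working cilia should clear almost nothing. If your oldest kits slow markedly, look for cooling, delay or cannula injury.

If total clearance also interests you, add separate breathing groups with a fixed anesthetic and posture, and record breathing rates. Restrict your conclusions to the large airways, and do not assume that half the transport means half the ciliary function.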